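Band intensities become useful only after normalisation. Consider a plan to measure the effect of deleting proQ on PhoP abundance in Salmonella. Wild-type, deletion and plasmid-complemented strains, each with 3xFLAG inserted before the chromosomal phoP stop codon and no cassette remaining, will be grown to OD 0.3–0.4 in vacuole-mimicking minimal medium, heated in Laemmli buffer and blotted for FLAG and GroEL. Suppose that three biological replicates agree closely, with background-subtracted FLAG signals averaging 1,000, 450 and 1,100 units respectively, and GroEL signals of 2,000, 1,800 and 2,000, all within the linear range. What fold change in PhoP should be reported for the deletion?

Let's put each FLAG signal over the GroEL signal from its own lane. For wild type we have 1,000 over 2,000, which is 0.50. For the deletion we have 450 over 1,800, or 0.25, and for the complemented strain 1,100 over 2,000, or 0.55. Dividing through by wild type gives us 1.0, 0.50 and 1.1.

Now we should ask whether the tag could mislead us. PhoP binds DNA through its C-terminal domain and activates its own operon, so a tag there could alter activity and, through feedback, abundance. But all three strains carry the same tagged allele at the native locus, with no cassette left behind. Any common effect on expression or detection cancels in our ratio. To create a twofold difference, the tag would have to act very differently with and without ProQ. That is conceivable, but nothing here suggests it. Restoring proQ also restores the signal, which ties the decrease to ProQ and argues against an accident of strain construction.

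We should also look at the denominator, because deleting an RNA-binding regulator might change GroEL itself. Its signal is only 10% lower in the deletion, which fits an ordinary loading difference. Even if that whole difference were biological and loading were perfectly equal, our answer would move only from 0.50 to 0.45. To erase the effect, we would need the deletion lane to be underloaded by about half while GroEL per cell doubled, which is implausible for comparably loaded cultures harvested at the same density.

So we report a GroEL-normalised fold change of 0.50 for PhoP-3xFLAG in the deletion relative to wild type under these growth conditions. That is a twofold decrease, or a log2 fold change of −1, and complementation restores the level to 1.1 times wild type.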